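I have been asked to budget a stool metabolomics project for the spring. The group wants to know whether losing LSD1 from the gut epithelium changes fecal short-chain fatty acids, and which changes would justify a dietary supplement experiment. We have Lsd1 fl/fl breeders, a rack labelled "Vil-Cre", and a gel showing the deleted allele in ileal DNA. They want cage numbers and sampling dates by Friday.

Before I count cages, I need the allele behind that label. If it is the constitutive Robine line, Tg(Vil1-cre)20Syr, roughly a tenth to two-fifths of the epithelium could keep LSD1, and the gel would still show that band. Stool reflects the whole gut, so normal patches could flatten the differences we are paying to measure.

I will budget for JAX 021504, which should delete fully, and plan care for slow growth and diarrhea. From the first few knockouts, I will stain Swiss rolls of duodenum, jejunum, ileum and colon for LSD1, with stroma as my positive control. Positive crypts divided by crypts scored must be near zero in each segment of each mouse before we expand. Recurring patches would mean another driver.

Weighing starts by two weeks of age. I will repeat the staining at necropsy, before we submit the frozen stool.

Compensation by normal patches is only an inference, and labs have had mixed results, so our own slides and weights must settle this. Friday's dates will be conditional on that pilot.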